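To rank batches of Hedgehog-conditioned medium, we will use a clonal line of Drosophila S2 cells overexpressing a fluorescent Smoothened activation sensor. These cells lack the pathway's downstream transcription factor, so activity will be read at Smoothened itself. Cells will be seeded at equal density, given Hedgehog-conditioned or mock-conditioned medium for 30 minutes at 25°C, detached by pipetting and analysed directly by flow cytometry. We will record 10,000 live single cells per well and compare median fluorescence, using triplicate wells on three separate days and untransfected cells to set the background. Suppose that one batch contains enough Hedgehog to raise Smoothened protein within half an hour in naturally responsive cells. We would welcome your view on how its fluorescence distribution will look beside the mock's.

Consider what a cell experiences after the medium changes. Within minutes, Hedgehog binds Patched, and Smoothened begins to be phosphorylated and spared from degradation. The missing transcription factor is no obstacle, since these steps lie upstream of it.

The difficulty is how quickly this changes whole-cell fluorescence. In a naturally responsive cell, Smoothened is scarce and turns over rapidly, so stabilisation soon produces a noticeable increase. This cell already carries a large sensor pool, some of it internal and some probably escaping the limited supply of Patched. Movement to the surface is invisible to a cytometer, and newly made sensor needs tens of minutes or longer to mature at 25°C. A conformational change could act faster, but it would have to involve much of the existing pool to shift the median. At 30 minutes, the cell is probably only starting to accumulate active, fluorescent sensor. Pipetting and a short wait before analysis will change little.

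The likeliest result is a distribution almost superimposed on the mock's, with both above untransfected background and any rightward shift too small to rank batches. That would not mean the batch is inactive. Run matched Hedgehog and mock samples at 0.5, 2, 4, 8 and 24 hours, then rank batches by dilution series at a time giving clear separation, probably several hours to overnight.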